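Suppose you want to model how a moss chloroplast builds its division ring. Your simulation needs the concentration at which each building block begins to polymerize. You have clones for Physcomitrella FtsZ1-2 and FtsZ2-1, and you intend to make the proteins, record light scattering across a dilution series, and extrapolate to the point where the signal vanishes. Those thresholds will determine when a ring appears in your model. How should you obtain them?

Most of us would begin by imitating the stroma, or by borrowing an Arabidopsis buffer, and would add salt if the sample clouded. But these moss proteins aggregate at neutral pH, and more KCl drives them out of solution too. You could end up feeding your model a precipitation threshold.

To measure filaments, you have to go about three pH units above the usual recipes. Purify under alkaline conditions, cleave off the tags, and make your dilutions in 37.5 mM glycine at pH 10 with 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Sodium inhibits, so reach for KOH.

At 25 °C, add 5 mM GTP and wait through the lag. Subtract the matching nucleotide-free signal at 350 nm, plot the plateau against protein concentration, and extrapolate the rising portion to zero. Expect somewhere around 2 µM, and check on grids that filaments depend on GTP.

Remember that this buffer rests on slender evidence and is far from physiological. Treat your thresholds as provisional, and vary them in the simulation to see whether your predictions survive.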